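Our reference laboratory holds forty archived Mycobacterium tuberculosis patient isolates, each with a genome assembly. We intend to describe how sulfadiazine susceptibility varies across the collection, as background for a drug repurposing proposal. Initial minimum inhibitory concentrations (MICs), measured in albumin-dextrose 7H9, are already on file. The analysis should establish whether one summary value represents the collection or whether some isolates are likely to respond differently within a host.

Isolates will first be classified by whether metH is intact or truncated, as it is in CDC1551. Existing MICs may conceal this distinction because 7H9 contains no vitamin B12, allowing both groups to recycle folate through MetE. B12, apparently available in host cells, shuts MetE down. Isolates without working MetH are then thought to strand their folate in its methylated form, becoming much more susceptible.

Every isolate and an intact reference will therefore be retested in three media: plain 7H9, 7H9 with light-protected cyanocobalamin, and 7H9 with cyanocobalamin plus 1 mM L-methionine. We will titrate the vitamin from 1 µM to an MIC plateau. Each medium needs a growing drug-free control, since B12 itself can deprive defective isolates of methionine.

We will report the unsupplemented MIC divided by the B12 MIC, separately by genotype. Shifts that survive methionine addition will count against starvation alone. Susceptibility limited to defective isolates will not be generalized.

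Evidence for this effect comes from few strain backgrounds, so representatives of each group will be checked in macrophages. No clinical benefit will be inferred.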